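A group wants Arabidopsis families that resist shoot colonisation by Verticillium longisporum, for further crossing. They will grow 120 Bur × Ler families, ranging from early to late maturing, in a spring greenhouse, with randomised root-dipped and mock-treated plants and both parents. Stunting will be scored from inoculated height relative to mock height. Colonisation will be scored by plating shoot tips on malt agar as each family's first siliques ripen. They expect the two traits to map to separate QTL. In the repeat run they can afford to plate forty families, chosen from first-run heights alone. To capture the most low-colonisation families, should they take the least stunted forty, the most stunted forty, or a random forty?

Root dipping wounds the plants as well as infecting them, but the mock treatment accounts for that setback. Dividing by mock height likewise removes inherited differences in stature, including the short Ler habit, and randomisation deals with bench position. None of these obviously makes height informative about fungus in the shoot.

What else does waiting for ripe siliques do? It matches developmental stage, but gives families very different lengths of time with the pathogen. An early family may complete much of its stem growth before disease takes hold. A late family builds its stem after weeks of infection, in a spring greenhouse that is getting warmer, and so has more opportunity to fall behind its mock.

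Would that longer exposure also put more fungus in the tips? It could, but this pathogen's spread up the shoot tends to accompany flowering and senescence. Rapidly developing plants can offer it an early route upward, whereas slow ones may keep it confined to the root and lower stem. Plating a tip records arrival there, and says little about the burden below.

Nor does stunting require fungus at the tip. Altered hormone signalling, defence costs and vascular occlusion can all shorten a stem, and occlusion may itself impede the fungus. A tall plant can therefore be tolerant and thoroughly colonised, while a short one has clean tips. Choosing the least stunted risks collecting early, tolerant carriers.

Do separate QTL make a random sample just as good? Only if the traits are actually uncorrelated across families. Distinct major loci do not ensure that when both measurements also depend on maturity, which varies widely here. The likelier pattern is that late families are both more stunted and less colonised, although this is an inference and the association may be modest.

They should take the most stunted forty. As one precaution, they should compare first-run colonisation with maturity before choosing parents for crossing, and if the two track closely, favour families that are cleaner than others of similar maturity, to avoid breeding merely for lateness.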